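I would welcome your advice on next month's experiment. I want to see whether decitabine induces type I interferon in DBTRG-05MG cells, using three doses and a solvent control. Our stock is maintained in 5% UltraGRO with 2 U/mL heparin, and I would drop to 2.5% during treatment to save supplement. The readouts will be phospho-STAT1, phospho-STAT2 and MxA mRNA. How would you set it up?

Run every well in 10% fetal bovine serum (FBS), leaving out UltraGRO and heparin, and start from cells never grown in platelet lysate if you can. Both your 5% and 2.5% media raise STAT1, STAT2 and IRF3 phosphorylation in this line without any drug. Your solvent control would be activated, and fold changes would not reveal that. Most likely the lysate provokes an interferon response, though I would not exclude a role for heparin or for going without serum.

Before using your current stock, plate it unstimulated in its maintenance medium, in FBS, and in FBS with 2 U/mL heparin. Add interferon-treated wells as proof that it can respond. At 24 and 48 hours, blot phospho-STAT1 and measure IFN-β and MxA mRNA in triplicate. Use FBS cultures with no lysate history as the reference, because activation may outlast the medium change.

Should the baseline be high, give the cells two or three passages in FBS as a first attempt and repeat the measurements. Start decitabine if they match the reference, and change stock if they do not.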